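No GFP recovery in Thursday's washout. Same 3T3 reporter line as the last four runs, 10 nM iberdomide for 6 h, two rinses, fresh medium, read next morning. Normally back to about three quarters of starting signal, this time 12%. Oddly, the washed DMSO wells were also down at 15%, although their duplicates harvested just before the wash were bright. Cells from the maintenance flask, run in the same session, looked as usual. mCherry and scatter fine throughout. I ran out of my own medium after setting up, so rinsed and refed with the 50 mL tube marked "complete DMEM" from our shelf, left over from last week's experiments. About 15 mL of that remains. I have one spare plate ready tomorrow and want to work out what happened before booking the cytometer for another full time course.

I suspect that tube contains iberdomide or another degrader from last week. The DMSO wells lost GFP only after washing, while normal mCherry and scatter argue against toxicity. Carryover between wells during rinsing is the runner-up.

Label and set aside the tube. Tomorrow, give untreated duplicate wells fresh medium, suspect medium, suspect medium diluted tenfold, or fresh medium with 10 nM iberdomide. If available, include suspect medium plus 1 µM MLN4924, which should block cereblon-mediated degradation. Read at six hours on a fluorescence microscope. Also run your usual pulse and washout with fresh medium overnight.

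If suspect medium dims GFP and the fresh washout recovers, book the cytometer. If it doesn't dim GFP, use fresh DMSO and separate tips, washing controls first. Meanwhile, ask who used that tube.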